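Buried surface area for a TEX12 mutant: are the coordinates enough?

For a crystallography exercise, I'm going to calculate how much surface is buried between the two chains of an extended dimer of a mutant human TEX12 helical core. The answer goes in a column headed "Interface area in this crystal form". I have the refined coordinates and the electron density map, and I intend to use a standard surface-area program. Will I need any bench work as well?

A crystal structure records how one particular sequence packs under the conditions in that crystal. That is exactly what your column asks about, so you need no bench work.

Trouble starts when such a structure is used to represent a dissolved protein. The wild-type TEX12 core forms a dimer in solution, yet the extended mutant dimers overshoot its length by up to twofold. A claim about solution shape would therefore call for small-angle X-ray scattering on the relevant sequence, even with a matching mass. Your number concerns the mutant within its own lattice, and it holds whatever the protein does once dissolved.

Select the two chains, generating the partner by symmetry if necessary, and remove the waters. Using a 1.4 Å probe, calculate the solvent-accessible area of chain A alone, chain B alone and the pair. The total buried area is area(A) + area(B) − area(AB), and interface area is conventionally half of that. State which convention you used and put the value in your table.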